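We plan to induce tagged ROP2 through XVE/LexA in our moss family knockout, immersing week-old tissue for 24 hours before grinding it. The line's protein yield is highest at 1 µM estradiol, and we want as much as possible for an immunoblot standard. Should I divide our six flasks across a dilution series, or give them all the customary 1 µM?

Using one high dose passes over every intermediate response, which is costly whenever the aim is to learn how much activity a process needs. In moss ROP2 rescue, developmental states can be twofold apart and all below 1 nM, so 1 µM alone would reveal nothing about their order.

But your tissue is simply a source of protein, and you already know which dose yields most. There is no developmental threshold to locate, and a series would spend flasks on lower yields.

Give all six flasks 1 µM for 24 hours. Then harvest and pool the tissue, extract it cold, and freeze the standard in single-use aliquots.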